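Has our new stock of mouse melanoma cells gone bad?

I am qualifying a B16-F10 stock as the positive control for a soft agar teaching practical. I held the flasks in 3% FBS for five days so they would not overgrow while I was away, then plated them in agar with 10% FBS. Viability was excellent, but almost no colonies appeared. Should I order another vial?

Test the preculture before replacing them. Five days in low serum can suppress colony formation in viable cells, and rich agar may not undo it. That rests on one human line, so check yours directly.

Seed sister flasks in 3% and 10% FBS for five days. Harvest identically, embed equal viable numbers in agar with 10% FBS, and compare colonies per cell plated after two weeks. If only the 10% culture grows, keep the stock and prepare it in full serum. If neither grows, investigate viability, the gel, and the stock.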